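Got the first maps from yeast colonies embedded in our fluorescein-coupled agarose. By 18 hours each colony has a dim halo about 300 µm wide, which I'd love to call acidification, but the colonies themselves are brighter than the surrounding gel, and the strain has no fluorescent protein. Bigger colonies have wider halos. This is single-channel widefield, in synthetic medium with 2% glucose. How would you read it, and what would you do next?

Acidification is my best bet for the halos. Yeast on glucose export protons and organic acids, synthetic medium buffers poorly, and fluorescein dims sharply below pH 7. Wider halos around bigger colonies fit, though they don't prove it. Check the starting pH, since synthetic medium is often already near the bottom of fluorescein's range.

The bright colonies are probably a separate effect, either cells scattering the gel's fluorescence or flavin autofluorescence, with extra signal if the strain is ade2. Image colonies in unlabeled agarose at identical settings. Similar brightness means autofluorescence, while much darker colonies suggest scattering or uptake of free dye.

Uptake could also cause halos, and agarose can retain unbound dye despite clean water washes. Bleach a spot in a cell-free gel, ideally by confocal. Recovery means mobile dye, so dissolve your dry stock in DMSO, precipitate with acetone, soak in acetone overnight, then rinse, dry and retest.

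Next, flood a mapped gel with 100 mM HEPES at pH 7.5 and follow it for an hour. Halos that vanish as the gel brightens indicate pH, whereas persistent ones suggest bleaching or dye loss.

For quantitative maps, add a pH-insensitive reference, such as rhodamine-coupled agarose, and take background-subtracted ratios with the colonies masked. Calibrate using cell-free gels in your medium buffered from pH 4 to 7.5. Use thin gels or confocal to limit colony glare, and start near pH 6.5 with about 10 mM MES. If the halos bottom out, switch to Oregon Green, whose pKa is about 4.7.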